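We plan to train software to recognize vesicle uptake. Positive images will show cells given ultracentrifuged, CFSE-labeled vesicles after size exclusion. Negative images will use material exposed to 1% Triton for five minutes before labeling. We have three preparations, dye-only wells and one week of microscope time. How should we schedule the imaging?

Your schedule depends on examples being negative merely because they were harshly processed. Signals often outlive their source, since detection needs only a remnant. Long-preserved spiders still provide sequenceable RNA, probably because ethanol dries and protects the fragments.

Your remnants could be surviving vesicles or protein aggregates, and the balance is unknown. Brief Triton treatment can leave similar puncta at nearly full brightness, despite dark dye-only and medium-only controls. You would be teaching the software to reject the objects you want.

Reserve the first day for a pilot, and withhold the negative label until you have verified that treatment destroyed and removed the labeled particles. Compare both eluates by particle counting, fluorescence and electron microscopy. If particles persist, train against dye-only images, and call the output cell-associated CFSE-labeled material.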